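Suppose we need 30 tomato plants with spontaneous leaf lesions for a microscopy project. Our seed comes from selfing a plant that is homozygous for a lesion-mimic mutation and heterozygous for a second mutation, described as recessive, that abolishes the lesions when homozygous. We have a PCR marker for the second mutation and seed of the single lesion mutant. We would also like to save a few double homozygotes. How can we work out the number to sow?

Start with what the parent transmits. Every offspring inherits two copies of the lesion mutation. Each gamete carries the suppressor with probability 1/2, so offspring have zero, one or two suppressor alleles with probabilities 1/4, 1/2 and 1/4.

Let a, b and c be the lesion frequencies in those three classes. Weighting each by its share gives the lesioned fraction:

p = a/4 + b/2 + c/4.

With a = 1 and c = 0, this becomes p = 1/4 + b/2. The heterozygotes therefore decide the answer. Reading "recessive" as b = 1 gives p = 3/4. But a normally recessive mutation can prevent lesions with a single copy, and then b = 0 and p = 1/4, a threefold drop.

So measure b in this tomato line. Grow a small selfed family beside the single lesion mutant, matched for light, day length and age. Induce lesions, score each plant and genotype it. If the controls stay clean, correct the induction first. Otherwise, put the observed frequencies into the formula, which also handles partial suppression.

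Next, allow for chance. Among N plants, the lesioned count is binomial, with mean Np and standard deviation √(Np(1−p)). It exceeds the mean minus two standard deviations about 97.5% of the time, so require:

Np − 2√(Np(1−p)) ≥ 30.

About 50 plants suffice at p = 3/4, whereas p = 1/4 calls for about 170. Divide by the germination fraction to get the seed number.

Finally, consider the clean plants. If b = 0, they make up 1/2 + 1/4 of the family, and only (1/4)/(3/4) = 1/3 of them are double homozygotes. Confirm by PCR any that you save.

Size the sowing from the small family, or budget for 170 plants plus germination losses if you cannot run that check.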